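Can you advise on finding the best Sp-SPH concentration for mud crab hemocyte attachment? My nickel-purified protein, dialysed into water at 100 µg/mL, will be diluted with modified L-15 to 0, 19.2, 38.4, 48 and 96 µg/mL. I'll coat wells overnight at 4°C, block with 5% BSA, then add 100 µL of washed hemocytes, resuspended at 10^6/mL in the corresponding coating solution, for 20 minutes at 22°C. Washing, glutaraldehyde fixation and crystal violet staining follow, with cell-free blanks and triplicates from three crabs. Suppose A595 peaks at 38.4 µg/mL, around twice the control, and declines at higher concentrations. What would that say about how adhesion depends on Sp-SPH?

A mud crab hemocyte comes from hemolymph at very roughly 800–1,000 mOsm/kg, and the modified L-15 is presumably adjusted to suit it. It is then resuspended in a solution made from a 100 µg/mL stock in water. Reaching 19.2, 38.4, 48 and 96 µg/mL requires 19.2%, 38.4%, 48% and 96% of that stock by volume. Taking the medium as 900 mOsm/kg, the series runs at roughly 900, 730, 550, 470 and 36 mOsm/kg, with calcium and magnesium diluted in step.

Water enters the cell within seconds to minutes, before it has even settled. At the lower doses it swells and may activate, degranulate or spread, any of which could alter attachment and staining. At 48 µg/mL it faces about half its normal osmolality. At 96 µg/mL it is in almost pure water and will very probably burst well before the 20 minutes end. Washing removes the debris, and fixation preserves only what remains. Cell-free blanks cannot correct for this, and the control experiences no dilution at all.

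Sp-SPH itself might also affect survival, but it would have to kill a large share of cells within 20 minutes to explain the decline. Nothing suggests such rapid toxicity, whereas the osmotic shock is built into the recipe.

The curve therefore would not establish an optimum at 38.4 µg/mL or inhibition by excess Sp-SPH. The decline most likely reflects hypotonic injury and lysis. The twofold rise could include real adhesion promotion, but it is confounded by nearly 40% dilution of the medium. The series should be repeated with the protein exchanged into isotonic medium, or balanced with concentrated medium so that every well has identical salts. Alternatively, wells can be coated and rinsed, with all cells added in undiluted medium, which tests the bound protein alone. Protein-free water-matched controls and a viability stain would show how much of the original curve came from dilution.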